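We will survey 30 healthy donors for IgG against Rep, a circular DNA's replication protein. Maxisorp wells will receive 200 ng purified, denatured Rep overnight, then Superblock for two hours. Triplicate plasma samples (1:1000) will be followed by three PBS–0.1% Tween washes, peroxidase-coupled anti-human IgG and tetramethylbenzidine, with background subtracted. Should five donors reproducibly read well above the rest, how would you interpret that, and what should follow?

Consider what an IgG molecule meets in one of these wells. Rep has spent the night adsorbing as an unfolded chain, and the blocker has covered most of the remaining plastic. The antibody arrives at roughly 10 μg/mL total IgG and repeatedly collides with exposed linear sequences and hydrophobic patches. If it recognizes a sequence, it can hold on, often with both arms, through the washes and secondary incubation. If it needs folded Rep, it will probably find little to bind, so low readings don't exclude such antibodies.

Could it simply stick? To explain your result, IgG from five donors would have to adhere far more strongly than everyone else's, despite thousandfold dilution, blocking and three detergent washes. Weakly attached molecules mostly leave during those washes, and ordinary differences in total IgG are only around twofold. An occasional polyreactive plasma is possible, but stickiness is an unlikely explanation for all five, especially if you subtract each donor's own antigen-free background.

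The antibody might instead recognize a tag or a residual expression-host protein, if your Rep is recombinant. That binding would survive washing. With well-purified antigen, contaminants offer only a few nanograms per well, making them a less likely source of strong signals, though worth checking.

I would interpret the five as most likely having IgG that recognizes linear Rep epitopes, making them candidate seropositives, about 17% of this small group. That is compatible with exposure to Rep or a cross-reactive protein, but doesn't establish that they carry the DNA or have an active infection. Next, titrate those plasmas alongside several low readers, immunoblot for a band at Rep's size, and test whether preincubation with Rep removes the signal while an unrelated, similarly tagged and prepared protein does not. Overlapping peptides can then locate the epitopes.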